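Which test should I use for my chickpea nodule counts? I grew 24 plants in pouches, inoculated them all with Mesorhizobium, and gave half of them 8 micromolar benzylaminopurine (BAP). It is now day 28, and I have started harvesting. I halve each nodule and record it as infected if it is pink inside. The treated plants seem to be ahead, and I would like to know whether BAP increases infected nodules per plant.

Rescore infection from stained sections, including the pink structures, before running any test. At this dose and age, BAP can give chickpea pink-centred pseudonodules that contain no rhizobia. Each one inflates your treated count, so the apparent increase could even conceal inhibition. Peripheral vascular bundles will not help, because both structures can have them.

Count every structure, then section all of them or a random sample from each plant. Cut central 100 micrometre sections in 3% agarose and stain with 0.05% toluidine blue at pH 4.4. Large central cells with dark purple contents mean infection. If several sections show only smaller cells with unstained interiors, the structure is uninfected. Ignore stained walls, and list decayed structures as unscorable.

Multiply each plant's total by its own infected fraction, and compare those values between treatments.

The evidence for pink pseudonodules is limited and qualitative, so grow uninoculated BAP plants to see for yourself. Use them and inoculated solvent-treated plants to set your staining time, and add uninoculated solvent controls to detect contamination.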